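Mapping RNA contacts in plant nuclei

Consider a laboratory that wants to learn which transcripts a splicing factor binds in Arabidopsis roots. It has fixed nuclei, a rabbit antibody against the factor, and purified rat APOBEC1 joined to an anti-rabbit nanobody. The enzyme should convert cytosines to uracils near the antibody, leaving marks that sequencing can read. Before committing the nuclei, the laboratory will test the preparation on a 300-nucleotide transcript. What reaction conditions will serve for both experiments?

The customary choice is a buffer with 100 to 150 mM NaCl, but this can make sound enzyme appear dead. Expect no editing visible by Sanger sequencing at even 75 mM, or at 25 °C.

Use 20 mM Tris pH 7.5, 5 mM DTT, RNase inhibitor and about 20 mM final NaCl, including salt from the protein stock. Incubate 1.2 µM enzyme with 0.1 µM RNA for 16 hours at 37 °C, beside a no-enzyme control. Reverse-transcribe, amplify and sequence, then calculate T/(C+T) from sense-strand peak heights. About a quarter edited counts as success.

With nuclei, the inhibition becomes a reversible switch. Bind the fusion, titrated around 1 µg/mL, and wash in phosphate-buffered saline on ice. Rinse twice in cold low-salt buffer, then edit in it overnight at 37 °C. Keep clusters common to three replicates, subtract buffer-only clusters, and check motif enrichment against nuclei lacking primary antibody.

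These limits rest on one construct, and results differ between laboratories, so test your preparation at 20, 50, 75 and 150 mM NaCl.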